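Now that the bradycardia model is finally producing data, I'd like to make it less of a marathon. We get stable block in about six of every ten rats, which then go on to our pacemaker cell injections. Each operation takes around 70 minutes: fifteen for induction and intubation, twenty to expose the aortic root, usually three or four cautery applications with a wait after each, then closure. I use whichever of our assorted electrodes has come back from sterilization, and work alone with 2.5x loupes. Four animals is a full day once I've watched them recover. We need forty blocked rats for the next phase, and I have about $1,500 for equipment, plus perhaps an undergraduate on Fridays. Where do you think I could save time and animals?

I'd standardize the electrode first, since varying tips probably contribute to both repeat burns and failures. Raising success from 60% to 80% would cut the rats needed from about 67 to 50.

- Spend up to $400 on five or six identical polished, blunt electrodes about 0.8 mm across. Rest the tip on the surface between the fat pad and aorta, clear of the aortic wall. Embedded needles tend to stick and tear on withdrawal, while 2 mm tips can fatally burn the aorta. Check placement and power on fresh cadavers.
- Allow $600 for a used stereomicroscope with a boom stand and light. Around 6 to 10x makes the aortic root fat pad easier to target.
- Put the rest toward an intubation stand, otoscope, retractor and spare instruments. Induction and intubation should approach five to eight minutes.
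- Train the undergraduate to prepare the next rat and monitor recovery, which could make Friday a six-rat day.

Keep the wait after the final burn, ideally 15 minutes, because catching returning conduction with the chest open can save an animal. Aim instead for one or two applications and about 50 minutes overall.

The best tip varies between labs, so log placement, burn count and lasting block for the next ten rats and compare with your 60%. If failures are mostly recovered conduction, work on placement. If they are deaths, look at bleeding, ventilation and excessive burning. Pilot any change in lesion size before committing the main cohort.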